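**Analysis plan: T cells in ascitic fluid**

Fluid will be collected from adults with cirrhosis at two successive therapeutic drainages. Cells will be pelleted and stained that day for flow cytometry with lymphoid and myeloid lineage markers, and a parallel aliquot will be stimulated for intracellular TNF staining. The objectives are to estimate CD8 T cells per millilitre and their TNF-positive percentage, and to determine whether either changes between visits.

Both endpoints will include all live, single, CD3-positive, CD8-positive lymphocytes regardless of CD14 staining. CD14 will occupy a dedicated channel and be assessed afterwards against a fluorescence-minus-one control. Conventional CD14 exclusion will not be applied, because perhaps a quarter of ascitic CD8 T cells may bear this apparently acquired protein, and such cells tend to produce more cytokine. Their removal would lower both endpoints unevenly. As prevalence estimates differ among laboratories, analysts will verify the fraction in every fresh specimen, check for doublets, and present both subsets alongside the total.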